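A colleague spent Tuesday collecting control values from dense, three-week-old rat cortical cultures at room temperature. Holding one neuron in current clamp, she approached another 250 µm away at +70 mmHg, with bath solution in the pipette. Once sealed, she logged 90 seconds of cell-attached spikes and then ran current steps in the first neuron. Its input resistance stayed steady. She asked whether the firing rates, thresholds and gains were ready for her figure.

The steps began only 90 seconds after a nearby seal. Outflow and indentation from a pipette set off a traveling calcium plateau, and neurons that join it are still sensitized at that point, firing roughly a quarter more to current. Her pipette filling cannot prevent a mechanical response, and input resistance holds steady even in affected cells. Her spike log also falls entirely within the disturbed period.

She should repeat the recordings with a 10-minute pause after the last seal, 5 at the very least, timing afresh after any failed attempt. Only then should she log spikes and run steps, on the same schedule for every pair. Gentler pressure helps but cannot replace the pause.

The recovery time is approximate, and its use for the sealed cell's own firing is precautionary. She can check it by comparing a rested, pre-approach baseline with steps at 2, 5 and 10 minutes, and by plotting spikes per minute. Cells that slowly depolarize about 5 seconds after contact are likely responders and should be examined separately.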